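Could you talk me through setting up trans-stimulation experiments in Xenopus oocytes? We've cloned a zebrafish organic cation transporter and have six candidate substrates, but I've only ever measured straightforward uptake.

I'd preload oocytes with tracer and measure efflux into each unlabelled candidate. Use tritiated MPP+ or labelled TEA, whichever performs better in your uptake assay.

- Inject about 25 ng cRNA and allow two to three days at 16 to 18 °C, keeping water-injected controls.
- Inject up to 50 nL of aqueous tracer, aiming for at least 10,000 dpm per oocyte. Allow five minutes for resealing, then wash three times in cold ND96.
- Transfer single oocytes into 500 µL of room-temperature ND96 containing vehicle or candidate at about ten times its uptake IC50. Include unlabelled tracer substrate as the positive control and 100 µM quinidine as a blocker, once confirmed on your clone.
- Sample at 2, 5, 10 and 20 minutes, replacing the volume, then dissolve each oocyte in SDS and count it.

Use eight to ten oocytes per condition from each of three frogs, discarding leaky ones. Express efflux as a fraction of total recovered counts and compare initial slopes.

If injecting tracer is awkward, load by incubation for an hour or two, although controls will load poorly.

Faster, blocker-sensitive efflux supports transport, but depolarisation can also drive it, so confirm hits by direct uptake. Do the same for negatives, since slowly transported substrates can trans-inhibit.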